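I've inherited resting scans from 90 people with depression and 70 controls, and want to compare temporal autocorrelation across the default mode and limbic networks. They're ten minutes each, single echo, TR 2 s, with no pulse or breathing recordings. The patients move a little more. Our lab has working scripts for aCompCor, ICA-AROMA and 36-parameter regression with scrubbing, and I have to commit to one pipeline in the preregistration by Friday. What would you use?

I'd use aCompCor, without scrubbing or low-pass filtering. It estimates physiological noise from the images, keeps the time series continuous, and can use the same number of regressors for everyone. That matters because nuisance regression itself alters autocorrelation, so heavier cleaning in patients could create a group difference.

Specify five components each from eroded white matter and CSF masks, six motion parameters and their derivatives, and cosine regressors for a high-pass near 0.008 Hz. Fit them in one model after dropping non-steady-state volumes. That costs about 30 regressors from 300 volumes. Check that your script doesn't bandpass by default, since a 0.08 or 0.1 Hz cutoff imposes strong autocorrelation of its own.

The weakness of aCompCor is high-motion data, so fix exclusions now. Reasonable limits are mean framewise displacement above 0.25 mm, more than 20% of frames above 0.5 mm, or any jump above 3 mm. Include mean displacement, age, sex and site, if relevant, as covariates, and preregister a repeat in a motion-matched subset.

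Name ICA-AROMA as your sensitivity analysis. It handles motion well and would be my first choice if motion were substantial, but it removes a different number of components per person. The 36-parameter pipeline with scrubbing is strong for connectivity, but here it would leave more gaps in patients, and its global signal regression changes what you're measuring.

Commit to one outcome too. At this TR and duration, I'd use lag-1 autocorrelation, calculated per parcel and averaged within each network, with correction for two tests. The limbic network includes orbitofrontal and anterior temporal regions prone to dropout, so set a coverage rule, such as usable signal in 80% of a parcel's voxels, and check whether group effects survive adjustment for temporal SNR. In smoothed data, poor signal near the sinuses can act as slow noise even after motion regression, so a group with worse signal could appear to have slower activity. This doesn't hold everywhere, and your high-pass may weaken it, so plot autocorrelation against temporal SNR across ventromedial prefrontal voxels to check.

Before Friday, count how many people your motion limits exclude and run ten scans through with diagnosis hidden. You can then adjust unworkable thresholds without having seen the group result.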